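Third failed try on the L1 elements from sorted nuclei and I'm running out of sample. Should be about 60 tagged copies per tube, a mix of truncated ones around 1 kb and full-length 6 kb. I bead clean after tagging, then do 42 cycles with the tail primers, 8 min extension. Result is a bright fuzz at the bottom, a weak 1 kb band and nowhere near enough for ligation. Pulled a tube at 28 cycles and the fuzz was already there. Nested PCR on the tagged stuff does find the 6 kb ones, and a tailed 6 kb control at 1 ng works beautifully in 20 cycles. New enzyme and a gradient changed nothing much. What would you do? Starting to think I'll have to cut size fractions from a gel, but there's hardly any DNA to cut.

I would split the 42 cycles into four rounds of ten, with a cleanup between rounds. My best bet is that leftover tagging primers are forming dimers that carry both tails and take over the PCR. Beads don't remove them completely, and 60 templates cannot compete. Your 1 ng control contains about 150 million copies, so it never faces that problem. I would hold off on the gel, which would lose most of what you have.

Amplify all the tagged product for ten cycles, extending for ten minutes at 65 °C with LongAmp. Clean with 1.0× beads, elute in 30 µL and transfer 10 µL into fresh mix, repeating until four rounds are done. This probably helps by clearing artifacts before they build up and renewing the reagents. It can give enough for ligation with both 1 kb and 6 kb products intact, and it suits tubes already tagged.

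Before using more sample, try this on about 60 copies of your control in carrier DNA, alongside a blank taken through tagging and a water-only PCR. Fuzz in the tagging blank alone of those two negatives implicates carryover, while fuzz in both means the tail primers themselves need redesigning. If both are clean, suspect tagging primers mispriming on genomic DNA, and tag with less primer at a higher annealing temperature. Include a 1 kb and 6 kb mixture to check length bias.

If the fuzz persists, add suppression PCR. Put the same tail on both tagging primers and amplify with that single primer. Short products then fold into hairpins that block priming, while long ones amplify, which should also reduce the 1 kb advantage. After tagging, digest leftover primers with exonuclease I, heat-inactivate and clean with 0.6× beads. Start with a tail of about 25 bases and compare 0.1, 0.2 and 0.4 µM primer, since lower concentrations generally suppress more strongly. For tubes already tagged, you can add a shared outer tail with a few cycles of adapter primers based on your existing tails, then digest, clean and continue with the single primer.

Only if the 6 kb products are still missing, size-select after the second round, when you have copies to spare, and reamplify the fractions separately. Nested primers just inside the tags are another rescue, provided they retain any UMIs you need.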